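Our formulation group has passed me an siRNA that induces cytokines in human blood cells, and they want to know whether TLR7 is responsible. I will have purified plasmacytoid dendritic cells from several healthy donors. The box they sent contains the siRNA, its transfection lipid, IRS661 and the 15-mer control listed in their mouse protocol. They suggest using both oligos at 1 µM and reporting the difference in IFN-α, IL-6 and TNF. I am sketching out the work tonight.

That difference only measures blockade if the control does nothing. In mouse cells, this 15-mer can trigger IL-6 and IFN-α alone and increase agonist-driven IL-6, despite appearing neutral on agonist-driven IFN-α. Similar behavior here would overstate TLR7's role. The mouse evidence is limited and does not establish an effect in humans, so I need to test my own reference.

I will screen two fully phosphorothioated scrambles matching IRS661 in length and composition, without its 5′ inhibitory motif or added CpGs or guanine runs. With all three oligos at 1 µM, I will cross vehicle, scrambles and antagonist with medium, lipid alone and complexed siRNA. Every condition gets all three assays, including TNF.

Across donors, an acceptable scramble must remain at baseline without siRNA and track vehicle closely with it. I will replace a stimulator and titrate down an inhibitor. Then I will subtract unstimulated vehicle, calculate 1 − (antagonist / vehicle), and confirm that using the scramble as denominator gives the same answer.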